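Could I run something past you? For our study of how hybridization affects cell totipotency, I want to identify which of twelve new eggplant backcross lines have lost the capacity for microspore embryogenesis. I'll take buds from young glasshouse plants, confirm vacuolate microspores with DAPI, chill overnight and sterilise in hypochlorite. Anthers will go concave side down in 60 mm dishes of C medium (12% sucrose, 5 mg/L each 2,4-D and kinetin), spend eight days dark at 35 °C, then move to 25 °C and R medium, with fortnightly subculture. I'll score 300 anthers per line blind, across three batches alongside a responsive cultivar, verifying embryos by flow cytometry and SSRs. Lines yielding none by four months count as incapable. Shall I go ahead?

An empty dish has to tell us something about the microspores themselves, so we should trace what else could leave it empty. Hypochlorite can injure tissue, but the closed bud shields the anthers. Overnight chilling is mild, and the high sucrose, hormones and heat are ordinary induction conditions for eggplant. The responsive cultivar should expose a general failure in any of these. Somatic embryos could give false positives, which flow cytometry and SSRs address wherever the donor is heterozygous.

What about a failure that affects only some lines? The cultivar cannot expose that. Every anther receives one combination of sugar and hormones, yet the best combination in tissue culture often depends on genotype, and genotype is exactly what we are varying. A backcross line with altered auxin sensitivity might respond to 5 mg/L 2,4-D by making only callus, although its microspores could form embryos under a different stimulus. It would give zero in every batch, however many anthers we plated, and we would record a mismatch with the medium as lost totipotency. We can't predict which lines would behave this way, but the conclusion depends on excluding it.

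I would therefore add a second, very different induction medium before classifying anything. Auxin-free half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside is a working alternative for eggplant. Divide each line's anthers between that and C medium within every batch, keeping the staging and heat treatment the same and scoring callus and embryos separately. A line giving verified embryos on either is capable, and one giving none is unresponsive on these two media.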